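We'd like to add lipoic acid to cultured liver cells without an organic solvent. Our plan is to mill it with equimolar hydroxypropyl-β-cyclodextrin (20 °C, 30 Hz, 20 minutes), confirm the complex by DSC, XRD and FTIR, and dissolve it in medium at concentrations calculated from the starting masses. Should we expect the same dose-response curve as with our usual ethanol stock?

Your concentrations depend on a set of confirmations that could all be satisfied by the same accident. In that position, extra tests raise confidence without adding much protection. Think of a fluorescent reporter carrying a scrap of native protein: the antibody meant to verify it binds that scrap, and the two signals match even if expression is wrong.

For you, the accident would be loss of the acid itself. That can remove its melting peak, weaken its diffraction and alter its carbonyl band. Your curve would shift towards higher nominal concentrations, and you might attribute the whole shift to cyclodextrin withholding drug from the cells.

Expect the powder to be understrength. These milling conditions can cost about 40% of the acid despite the cooling, probably because impacts generate local heat and shear, and the product still resembles a good complex. That figure is no general correction factor. Assay several fresh portions by HPLC, using an unmilled mixture to verify extraction, and calculate concentrations from intact acid per gram of powder. If the shortfall is large, try freeze-drying and reassay, because adding extra powder would expose your cells to more cyclodextrin and any breakdown products.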